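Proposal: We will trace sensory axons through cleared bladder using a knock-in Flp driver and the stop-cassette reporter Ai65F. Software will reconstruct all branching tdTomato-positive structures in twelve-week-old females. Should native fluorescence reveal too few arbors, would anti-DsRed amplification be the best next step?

Review: This raises sensitivity while assuming that a disabled part contributes nothing. Such parts often keep working a little. Clipping one residue from a docking tail of the yeast proteasome, a protein-degrading complex, can hide a role that deleting all three docking residues reveals, possibly because the stump still binds.

Your blocked reporter likewise remains in every cell, and amplifying its background could create false arbors.

On limited evidence, and for unknown reasons, Ai65F can label bladder, gut and tracheal vessels without Flp, and anti-DsRed stains them. First process reporter-only bladders identically, add lectin, and exclude shared structures. Then try a second reporter. A cross can miss most expressing neurons in one tissue while serving well in another, and equally sparse labeling would implicate the driver.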